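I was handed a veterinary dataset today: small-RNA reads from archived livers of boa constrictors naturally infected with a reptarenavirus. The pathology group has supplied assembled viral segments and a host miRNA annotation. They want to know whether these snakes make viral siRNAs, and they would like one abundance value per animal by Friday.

I could simply total the 21–23-nt viral reads, but another arenavirus gives me pause. LCMV sheds plentiful 5′-end fragments with an untemplated G, seemingly with little need for Dicer. Most are 20 nt, yet some are long enough to be mistaken for siRNAs. Requesting RISC purification would not help, since they survive it.

That knowledge comes from one virus, so I need to look before filtering. I will confirm that the assemblies reach the true ends and see whether they already incorporate an extra G. Next I will align locally, permit up to three clipped bases, and rank reads by abundance, noting start, strand, full length and overhang.

If G-bearing terminal reads stand out, they get their own column. I will give 21–23-nt reads per million host miRNA reads both with and without them, as some could be real siRNAs. Blanking out the ends would risk losing my best Dicer candidates. If that class is absent, I will skip the filter.

Either way, without a peak around 22 nt on both strands, my label will be "candidate siRNA-sized reads".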